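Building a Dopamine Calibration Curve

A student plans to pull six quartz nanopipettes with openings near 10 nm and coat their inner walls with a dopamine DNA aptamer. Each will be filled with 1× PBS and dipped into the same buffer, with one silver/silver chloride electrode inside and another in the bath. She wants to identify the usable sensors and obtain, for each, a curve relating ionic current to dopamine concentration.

These pipettes conduct unequally in the two directions, and the dopamine response appears in the smaller current. That current flows when the pipette is positive relative to the bath. The larger current at negative bias looks like the better measurement, yet it may show no concentration trend even in an excellent sensor.

First, check that the pulling program gives the intended width. An opening near 10 nm suits the roughly 5 nm aptamer layer, whereas at 20 nm the response is lost.

Second, record complete sweeps from −0.5 to +0.5 V in several fresh portions of PBS. Average the currents at each voltage to obtain the baseline I₀, and note how much the blanks drift at each polarity.

Third, sweep in fresh standards from low to high concentration, for example in tenfold steps from 1 fM to 10 nM. The dilute end matters because the sensor responds at femtomolar to picomolar levels and saturates around 1 nM. Put a pipette coated with a scrambled sequence through the same series.

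Fourth, use the current I in each standard to calculate the fractional change at +0.5 V:

S = (I − I₀)/I₀.

Dopamine makes S negative, reaching about −0.1 at saturation. If the baseline were 2.0 nA, the plateau would lie near 1.8 nA. Rectification also becomes stronger. Confirm the direction from the sweeps, since it cannot be deduced from dopamine's positive charge. Serotonin has the same charge and drives its own sensor's current upward.

Finally, compare S with the fractional blank drift and with the scrambled control, which should barely respond. Accept each pipette whose concentration-dependent decrease clearly exceeds both, however flat its negative branch looks. Plot S at +0.5 V against log concentration, and use the sloping region as that pipette's calibration.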